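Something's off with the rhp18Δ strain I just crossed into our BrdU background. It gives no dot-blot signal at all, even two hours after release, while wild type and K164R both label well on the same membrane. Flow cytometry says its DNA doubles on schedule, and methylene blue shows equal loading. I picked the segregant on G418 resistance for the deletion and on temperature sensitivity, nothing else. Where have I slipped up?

You have most likely picked a segregant without the thymidine kinase cassette. Pombe needs introduced hsv-tk to incorporate BrdU and hENT1 to take it up efficiently, and neither G418 resistance nor temperature sensitivity guarantees that they came through. If the two are unlinked, only a quarter of your selected spores will have both. A complete blank points to missing tk, although losing hENT1 can look similar at low BrdU doses. Your controls argue against a replication or blotting problem.

1. Run colony PCR for both cassettes, with the labelling parent as a positive control. That should settle it today.
2. Screen another 16 to 24 G418-resistant, temperature-sensitive segregants, using the cassette markers if they are informative, then PCR. Confirm the deletion too, since G418 is ambiguous if either cassette also carries kanMX.
3. If none has everything, cross your current strain back to the labelling parent, or delete rhp18 directly in that parent.
4. Before another synchronisation, label asynchronous cultures at 25°C for 30 to 60 minutes with your usual BrdU dose and dot blot them. Keep two or three positive isolates.

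If both cassettes are present, repeat that short labelling with one batch of BrdU medium for all strains, in case that flask missed its addition. For future crosses, FUdR sensitivity makes a handy plate screen for tk.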